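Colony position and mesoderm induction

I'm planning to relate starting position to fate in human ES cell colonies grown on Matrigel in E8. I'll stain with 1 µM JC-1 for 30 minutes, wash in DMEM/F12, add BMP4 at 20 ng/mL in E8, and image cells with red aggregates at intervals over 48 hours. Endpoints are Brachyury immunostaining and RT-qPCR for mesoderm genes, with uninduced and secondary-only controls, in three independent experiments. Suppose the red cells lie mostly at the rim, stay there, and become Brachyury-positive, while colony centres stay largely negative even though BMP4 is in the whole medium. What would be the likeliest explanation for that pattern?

I first ask whether BMP4 throughout the medium means equal exposure for every cell. Human ES colonies are polarised epithelia sealed by tight junctions. In the crowded centre, BMP receptors lie mainly on basolateral surfaces, shielded from the medium, whereas at the free edge they are accessible. BMP4 also induces secreted inhibitors such as Noggin, which suppress signalling most effectively in the interior. Equal concentration therefore gives unequal signalling.

Next I wonder what makes the rim red. JC-1 aggregation depends on how much dye enters as well as on mitochondrial potential, and spread edge cells expose more surface than packed central cells. That loading difference would not cancel within a colony, and over 30 minutes it could plausibly account for much of the contrast. I can use red as a rough marker of rim cells, but it would not establish a metabolically primed population. The positional result survives, because imaging and Brachyury staining show where the responding cells are.

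Could JC-1 itself distort differentiation? The rim carries more dye, and uninduced controls would not reveal an interaction with BMP4. Still, to create this pattern, a brief 1 µM pulse would have to confer BMP responsiveness on the brightest cells or selectively block it in the dimmest. Toxicity would more likely impair the brightest cells, yet these persist and differentiate. With modest illumination, I would expect any dye effect to be small beside the effect of colony geometry.

My likeliest explanation is a real edge effect: cells that start at the rim have better access to BMP4 and become Brachyury-positive, primitive streak or early mesoderm-like cells in place, while receptor shielding and secreted inhibitors keep the centre largely negative. Neither outward migration nor a special mitochondrial state is needed. I would expect nuclear phospho-SMAD1/5 to be concentrated at the rim before Brachyury appears.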